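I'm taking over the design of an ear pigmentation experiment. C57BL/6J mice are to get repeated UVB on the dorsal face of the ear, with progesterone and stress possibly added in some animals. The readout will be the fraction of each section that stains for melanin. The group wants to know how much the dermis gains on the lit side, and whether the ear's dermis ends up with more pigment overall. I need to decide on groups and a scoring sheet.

First, I must put matched, unirradiated mice in the design. They get the same depilation and anaesthesia as the rest, and they supply every untreated value I use.

The underside of the ear looks as though it could do that job for free. But under repeated dorsal UVB, its dermal melanin goes below the unirradiated level while the lit side goes up, with or without progesterone and stress. Lit minus shaded therefore equals the true rise plus the shaded side's fall, given that the faces start out alike. Shielding the opposite ear won't give me an untreated value in the progesterone and stress animals either, since that ear darkens too.

At the bench, I'll mark orientation and stain control and irradiated sections together. The sheet gets four columns per animal, one for each layer on each face. I need the layers apart because the shaded epidermis shows no detectable change and would give me no warning about the dermis.

For the first question, I'll take exposed-face dermis in irradiated mice minus the same face in controls. I'll compare the other three columns with their own control columns in the same way.

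For the second question, I'll sum the two faces within each layer and compare the sums between groups. A striking contrast across the cartilage can't answer it. In this model the epidermal sum clearly rises while the dermal sum doesn't detectably differ, although noise could conceal a real increase.

The fall is known in young females given broadband UVB at 60 mJ/cm² daily for 28 days, and it isn't established for males or other regimens. Whichever we choose, I'll look at shaded dermis in irradiated versus control mice, where a lower value means a within-ear reference would inflate our result. The control animals go on the first order.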